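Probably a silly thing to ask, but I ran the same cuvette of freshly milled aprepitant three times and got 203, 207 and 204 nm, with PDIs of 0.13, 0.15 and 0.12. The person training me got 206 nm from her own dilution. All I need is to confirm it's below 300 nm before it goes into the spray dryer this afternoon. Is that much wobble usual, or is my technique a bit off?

That much wobble is completely normal, and your technique looks fine. Your readings average 205 nm and span only about 2%, which is good repeatability for DLS. PDI is naturally noisier than size, and 0.12 to 0.15 indicates a fairly narrow distribution for a milled drug. Your trainer's 206 nm is reassuring too, because it shows that a separate dilution gives the same answer.

You're comfortably below 300 nm, so record the three readings and their mean and go ahead with spray drying. Keep the feed gently stirred, and save a little so you can compare it with the redispersed powder afterwards.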